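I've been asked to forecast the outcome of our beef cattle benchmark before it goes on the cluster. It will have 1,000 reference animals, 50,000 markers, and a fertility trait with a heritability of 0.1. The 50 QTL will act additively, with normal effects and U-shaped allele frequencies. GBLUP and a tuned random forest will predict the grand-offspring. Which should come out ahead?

My instinct says GBLUP, given thin, noisy data and no interactions. But that ignores how the signal is shared out. When contributions are very unequal, their average is a poor description, and a model built around that average can lose to one that seeks out the big contributors.

Are mine unequal? Two percent per locus sounds unremarkable, but each contributes 2p(1−p)a². Squaring the effects stretches their differences, and rare alleles add little, so a handful of loci will hold much of the variance. GBLUP gives their neighbouring markers no special standing. Trees can, which probably accounts for their success with such traits. Following my instinct, I might mistake a real forest win for a bug.

So I'll forecast a modest lead for the forest. At about 50 additive QTL it can beat GBLUP, and 1,000–2,000 animals with a heritability of 0.1 strengthen its case. I couldn't have deduced that last part, and it rests on one simulation design. I'll ask for 20 shared replicates, separate from tuning, and paired differences in correlation with true breeding values. I'll also request runs at 100 and 5,000 QTL, where the lead should vanish as the forest slips and GBLUP stays roughly where it was.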